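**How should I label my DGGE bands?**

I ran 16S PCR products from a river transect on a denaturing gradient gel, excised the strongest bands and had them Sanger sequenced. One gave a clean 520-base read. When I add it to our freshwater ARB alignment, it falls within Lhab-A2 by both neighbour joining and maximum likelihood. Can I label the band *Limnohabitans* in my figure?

**Best answer:** Remove the references' gaps and realign them with your read in MAFFT first. Include references from across Lhab-A2 and near-full-length sequences of cultured *Limnohabitans*, *Polaromonas*, *Rhodoferax*, *Curvibacter* and all other neighbouring genera. Then build trees before and after trimming everything to your 520 bases.

Lhab-A2 seems to contain both *Limnohabitans* and *Polaromonas* relatives, so membership doesn't settle the genus. Your two algorithms also shared one alignment, including any errors. Use the genus name only if both new trees support it and any covered probe sites agree. Failing that, write "Comamonadaceae, Lhab-A2".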